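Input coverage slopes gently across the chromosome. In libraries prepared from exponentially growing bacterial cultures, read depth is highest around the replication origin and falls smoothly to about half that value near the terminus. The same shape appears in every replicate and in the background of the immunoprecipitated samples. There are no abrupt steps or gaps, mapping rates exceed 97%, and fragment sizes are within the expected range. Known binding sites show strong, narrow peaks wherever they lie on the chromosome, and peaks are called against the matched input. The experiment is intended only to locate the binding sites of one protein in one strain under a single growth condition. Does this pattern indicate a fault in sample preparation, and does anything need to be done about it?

No, this is the normal signature of DNA replication in growing bacteria, and nothing needs correcting.

Replication starts at the origin and proceeds in both directions towards the terminus. In an exponential culture, many cells are partway through that process, so the population contains more copies of sequences near the origin. Sequencing faithfully reports that difference. A ratio of about two is entirely ordinary, and it can be higher in fast-growing cells with overlapping rounds of replication. The background of the immunoprecipitated samples has the same shape because it comes from the same pool of DNA.

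Your matched input already accounts for this, since each candidate peak is judged against the amount of DNA available in that region. The smooth, reproducible profile and the strong, narrow peaks at known sites all around the chromosome are good evidence that both the preparation and the analysis are working.

Carry on with the peak list, keeping the sites supported across replicates, and move on to motif analysis and gene assignment. If you rank sites, use enrichment over input rather than raw peak height, which would favour those near the origin by up to about twofold. The same ratio makes a good track for a whole-chromosome figure, because the slope largely cancels out. One sentence in the methods, noting the replication-associated gradient and the use of matched input, is all the explanation it needs.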